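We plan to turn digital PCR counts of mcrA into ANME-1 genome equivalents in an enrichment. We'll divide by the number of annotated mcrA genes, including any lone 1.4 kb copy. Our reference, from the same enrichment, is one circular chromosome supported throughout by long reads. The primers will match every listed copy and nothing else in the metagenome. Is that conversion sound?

The usual concern is amplifying other archaea, but your primer design deals with that. Your divisor does rely on one program recognising every copy, and a detector that misses unusual forms gives a low total. In draft ANME-1 genomes, a contig can stop inside the operon's mcrA. The gene caller skips the remnant beside mcrBG and lists only a second, truncated copy flanked by integrases, so two genes are counted as one.

That error requires a break in the assembly, and your closed chromosome has none. The operon copy will reach the gene caller whole, as will any separate short copy. Take the count from the annotation, and divide by it as planned.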